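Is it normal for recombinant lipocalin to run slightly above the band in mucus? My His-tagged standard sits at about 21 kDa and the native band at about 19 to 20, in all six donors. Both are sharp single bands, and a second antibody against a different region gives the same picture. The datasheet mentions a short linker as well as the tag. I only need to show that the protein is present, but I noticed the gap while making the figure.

Yes, that's normal. Six histidines add about 0.8 kDa, and a short linker can readily bring the total to 1 to 2 kDa, which matches your gap. His-tagged proteins can also run a little more slowly than their mass predicts.

A single sharp band in all six donors, seen with two antibodies against different regions, is good evidence that the protein is present. You don't need another experiment for that claim.

For the figure, I'd do the following:

- Show the standard and donor lanes from the same blot, with the molecular weight markers labelled.
- Put the second antibody's blot alongside it or in the supplement, as it is your best evidence of specificity.
- Add a line to the legend, such as "The recombinant standard migrates slightly above the native protein, consistent with its His tag and linker."

If you quote an expected mass for the native protein, use the mature form, because database values usually include the signal peptide that is removed during secretion.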